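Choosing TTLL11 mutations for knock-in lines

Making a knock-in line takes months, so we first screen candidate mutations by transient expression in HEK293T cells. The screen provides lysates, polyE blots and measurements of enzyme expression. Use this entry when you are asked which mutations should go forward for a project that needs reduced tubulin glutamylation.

Base the shortlist on antibody-verified β-tubulin. TTLL11 also glutamylates an unknown protein between α and β, and binding mutants continue to modify it. Counting that band could make you discard your best candidates as too active.

1. Run wild type, empty vector, inactive E441G and binding-defective I594W. The last exposes the middle band, which neither negative control can correct for because it depends on TTLL11 activity.
2. Set the load from a wild-type dilution series, since saturation compresses differences.
3. Separate the tubulins on a 10% gel made with 74:1 acrylamide:bis, 375 mM Tris (pH 9) and 0.1% SDS. Grade affects separation, so use Sigma L5750 or an equivalent. Begin with 80 minutes at 150 V in 50 mM Tris, 384 mM glycine and 0.1% SDS.
4. Detect with polyE, because GT335 fails to report TTLL11 in this system.
5. **Stain α and β with their own antibodies, preferably on the same membrane.** The band immediately beneath α may be the unknown protein.
6. Measure all three bands individually. Repeat with less lysate or a longer run if they merge, because spillover inflates weak mutants.
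7. Compute R as β polyE over total tubulin, and rank comparably expressed candidates by (R_candidate − R_empty)/(R_wild-type − R_empty). Mostly tyrosinated α is a poor reporter unless you coexpress VASH2/SVBP.
8. Verify that I594W loses tubulin signal but keeps the middle band. A score near wild type means that the assignments need checking.
9. Sort low scorers by pattern. A retained middle band suggests faulty microtubule recognition. Losing all three suggests faulty catalysis, folding or expression, which would give a different kind of knock-in.
10. Test finalists using purified enzyme and microtubules, where the extra substrate should be absent. Our knowledge of it rests on qualitative overexpression blots, so also check the bands in the cells you will edit.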